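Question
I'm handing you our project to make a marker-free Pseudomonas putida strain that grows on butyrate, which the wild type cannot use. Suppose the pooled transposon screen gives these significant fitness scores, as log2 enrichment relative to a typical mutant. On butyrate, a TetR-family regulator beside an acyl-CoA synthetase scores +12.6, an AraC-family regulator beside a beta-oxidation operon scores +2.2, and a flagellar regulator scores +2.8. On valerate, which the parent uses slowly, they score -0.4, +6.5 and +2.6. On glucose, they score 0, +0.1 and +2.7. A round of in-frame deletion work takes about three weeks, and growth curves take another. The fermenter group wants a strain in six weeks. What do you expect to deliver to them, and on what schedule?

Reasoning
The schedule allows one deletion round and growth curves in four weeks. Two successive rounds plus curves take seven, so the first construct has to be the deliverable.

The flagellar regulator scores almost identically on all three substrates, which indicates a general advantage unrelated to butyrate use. The AraC-family hit has a similar butyrate score but a different pattern: nothing on glucose and +6.5 on valerate. Its benefit is specific to fatty acids, and it sits beside a beta-oxidation operon. Although this family often activates, disruption helps here, so it plausibly restrains that operon.

Is the TetR-family deletion enough without it? A score of +12.6 is about 6,000-fold enrichment, but against mutants that cannot grow, so even a poor grower could earn it. Releasing the synthetase would supply butyryl-CoA, which must still be oxidized. If both steps are restrained, either single mutant remains limited by the other step, which would explain the modest AraC score on butyrate. A library with one insertion per cell cannot show the combination.

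The TetR deletion alone therefore risks barely growing, and discovering that in week four would be too late. The first round should produce the double deletion alongside both singles, with both deletion constructs started on day one and the double given priority. Week four compares all three with the wild type in replicated butyrate growth curves.

The expected deliverable is the marker-free double deletion in week five, leaving a week for the extra editing to slip. The partnership is an inference, so if a single deletion grows equally well, that strain goes instead.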